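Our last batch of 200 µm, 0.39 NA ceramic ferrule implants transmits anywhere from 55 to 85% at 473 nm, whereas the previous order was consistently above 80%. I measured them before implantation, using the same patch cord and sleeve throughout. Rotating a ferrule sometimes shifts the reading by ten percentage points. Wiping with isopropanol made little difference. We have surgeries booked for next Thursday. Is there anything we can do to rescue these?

Most can probably be rescued by repolishing. Since isopropanol didn't help, my best bet is a rough or angled ferrule face, followed by an off-centre core. Either can make transmission vary with rotation.

First measure a good implant from the old batch, if you have one. If that also swings, clean the patch cord and replace the sleeve. Then inspect both ends of the new implants under magnification, with the laser off.

1. Scratches, epoxy or an angled face need polishing. Use a puck and figure-eight strokes on 5, 3, 1 and 0.3 µm film, protecting the bare fibre. Try three implants first.
2. An off-centre core appears to wander as you turn the ferrule. Polishing won't fix it, so request replacements.
3. A chipped tip throws an irregular spot on paper when lit. Recleave if you have length to spare, or reject it.

Remeasure at four rotations, with the tip at a fixed distance close to the sensor. I'd keep those averaging at least 80% and varying by no more than five points, accepting a stable 70% if you're short. Record each value so you can set power per mouse, and spread the weaker ones across groups.

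Send the supplier your measurements today so replacements have a chance of arriving by Thursday.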